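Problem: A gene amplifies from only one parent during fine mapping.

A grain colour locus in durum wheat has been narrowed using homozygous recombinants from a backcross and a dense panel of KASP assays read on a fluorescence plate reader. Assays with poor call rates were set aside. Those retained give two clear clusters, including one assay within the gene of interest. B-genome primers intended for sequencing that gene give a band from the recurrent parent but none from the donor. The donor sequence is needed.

Cause: A fluorescence cluster identifies the base an assay encountered, but not the chromosome it came from. In an allotetraploid, an assay may amplify the A homoeologue and give a convincing second genotype where the B segment is absent. Strictly B-specific assays give no signal and get rejected. The donor may therefore have no B gene to sequence. Evidence for this mechanism is limited and indirect, so check it in your material before redesigning the same PCR.

First checks:

1. Retrieve the rejected assays and arrange the whole panel along the chromosome. Look for adjacent assays that sit with the water controls in the donor and in the same recombinants each time. Occasional working assays do not break such a block. Compare grain colour between lines with and without it.

2. Place primers in sequence conserved between A and B, on either side of bases that differ. Both parents should now give a band. In Sanger traces, two peaks at each diagnostic base indicate both copies. Only the A peak suggests loss of B.

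If loss is indicated:

3. Obtain roughly tenfold donor long reads. Map them without secondary alignments to a contiguous assembly, ideally the recurrent parent's. Calculate regional depth divided by chromosome average. B and A values near zero and one mean deletion, while zero and two mean replacement.

4. Locate the borders in spanning reads. For a replacement, break these into 15-mers and use only the subgenome-specific ones to find the switches. Verify both junctions by PCR and sequencing, then adopt one for genotyping after testing it on known heterozygotes.

5. Catalogue the missing, doubled and disrupted genes, searching the sequence for unannotated homoeologues. Compare each copy's sequence and expression separately, and test function before naming a cause.

If failures are scattered and both copies have normal depth, check DNA quality and primer mismatches, then resume ordinary allele sequencing.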